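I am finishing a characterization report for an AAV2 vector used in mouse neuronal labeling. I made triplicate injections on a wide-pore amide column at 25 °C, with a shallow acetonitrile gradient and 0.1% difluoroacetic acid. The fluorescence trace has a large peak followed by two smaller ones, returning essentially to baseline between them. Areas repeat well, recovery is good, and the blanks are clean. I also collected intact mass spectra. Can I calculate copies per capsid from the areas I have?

Yes, go ahead with ordinary integration. These areas become misleading when an amide-HILIC column is run hot, around 60 °C, and VP1 overlaps VP2 enough to be counted as part of it. Your column was at 25 °C and the peaks are resolved, so you have no reason to repeat the runs.

Assign the peaks as VP3, VP1 and VP2 in order of elution, confirming them with your masses. For each injection, calculate copies as 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), where A is peak area and W is the protein's tryptophan count. This approximately corrects for their different fluorescence responses and puts the VP1:VP2 ratio about 20% below the raw area ratio.

Report all three proteins individually, with means, standard deviations and run conditions. For the routine cross-check, sum the extracted ion areas across each protein's proteoforms and normalize to 60. Describe the values as estimates of the preparation's average composition, since neither detector establishes absolute copy numbers.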